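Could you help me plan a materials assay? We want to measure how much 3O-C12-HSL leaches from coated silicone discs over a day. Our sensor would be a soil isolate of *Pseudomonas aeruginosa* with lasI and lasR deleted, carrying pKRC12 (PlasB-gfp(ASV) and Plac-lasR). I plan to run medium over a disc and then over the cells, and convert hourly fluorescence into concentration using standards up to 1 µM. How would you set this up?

Start with a ΔlasI version of your isolate that keeps chromosomal lasR. In strain PUPa3, pKRC12's cassette provides no detectable LasR activity, and the same failure in your sensor would make a leaching disc look inert. Results vary between labs, and Plac-lasR does rescue some clinical lasR mutants, so check your isolate.

1. Give reporter-carrying ΔlasI and double-deletion cells either signal or solvent, and follow fluorescence and OD for at least six hours. Accept the double deletion only if it responds.
2. Run log-spaced standards from about 1 nM to at least 10 µM and confirm a plateau, since sensitivity varies widely between setups. Add standards around the midpoint, and dilute samples into that range.
3. Wash weakly and strongly induced cells into signal-free growth medium and time their return to baseline. PUPa3 stays bright for roughly five hours after 1 µM is withdrawn and takes many more to fade, so a brief burst from a disc could resemble sustained release.

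For hourly resolution, collect hourly fractions and assay each on fresh ΔlasI reporter cells for at least six hours, alongside standards.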